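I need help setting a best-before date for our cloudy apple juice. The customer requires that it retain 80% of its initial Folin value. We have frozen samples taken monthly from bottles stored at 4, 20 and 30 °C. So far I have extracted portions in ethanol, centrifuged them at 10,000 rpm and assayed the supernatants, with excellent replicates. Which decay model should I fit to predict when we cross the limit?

Check the measurements before fitting anything. Your spin can discard reactive solids, possibly a third of the signal, and if that share shifts during storage, your date will be wrong despite excellent replicates.

Re-extract the earliest and latest samples from each temperature and split them. Assay half your usual way. React the other half while cloudy, then filter through 0.22 μm nylon and read promptly, treating standards and blanks alike. This check matters because evidence across juices is thin. Unless the gaps are negligible, remeasure the series with filtration last and fit those values.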